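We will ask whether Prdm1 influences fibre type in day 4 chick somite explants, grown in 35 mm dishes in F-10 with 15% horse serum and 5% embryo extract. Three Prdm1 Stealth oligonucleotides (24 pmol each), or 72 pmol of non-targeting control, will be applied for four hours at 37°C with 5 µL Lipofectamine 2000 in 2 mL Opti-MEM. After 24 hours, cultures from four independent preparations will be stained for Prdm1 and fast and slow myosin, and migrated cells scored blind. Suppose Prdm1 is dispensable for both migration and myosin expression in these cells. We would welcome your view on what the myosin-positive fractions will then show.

The prediction depends on whether anything besides Prdm1 differs between the two arms. Lipofectamine, oligonucleotide and four hours in Opti-MEM can stress primary cells, and reduced outgrowth or differentiation could resemble a knockdown phenotype. For that to create a difference here, however, the stress would have to fall more heavily on the Prdm1 dishes. The three targeting oligonucleotides total 72 pmol, exactly matching the control, and both arms receive the same lipid, volume and exposure. The resulting 36 nM is an ordinary working concentration, and 5 µL of lipid is an ordinary amount for a 35 mm dish. Any delivery effect should be modest and shared, so it will not mimic loss of Prdm1 in this comparison.

Staining for Prdm1 will show how far the protein has fallen in the cells being scored, which is what makes an unchanged myosin result informative. Blind scoring guards against biased counting, and comparing arms within each of the four preparations allows for variation in embryo stage and outgrowth.

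If Prdm1 is dispensable, cells will leave the explants and express myosin just as they do after control transfection. Prdm1 staining should be weaker in the targeted cultures, while the fractions of migrated cells positive for fast myosin and for slow myosin will match the controls within experimental scatter.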